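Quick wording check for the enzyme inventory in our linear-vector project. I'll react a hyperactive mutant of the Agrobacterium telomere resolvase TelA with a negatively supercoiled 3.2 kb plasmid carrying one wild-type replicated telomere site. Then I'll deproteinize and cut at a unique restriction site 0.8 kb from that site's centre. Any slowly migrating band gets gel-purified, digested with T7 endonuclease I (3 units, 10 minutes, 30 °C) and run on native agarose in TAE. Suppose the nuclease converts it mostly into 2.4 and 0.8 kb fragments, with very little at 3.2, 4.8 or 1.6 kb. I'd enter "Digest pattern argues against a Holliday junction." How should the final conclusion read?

The gel records fragment lengths at the end of a digestion, while the entry makes a claim about the structure present before it. A Holliday junction joining two plasmids at their telomere sites would, after restriction, have two 2.4 kb arms and two 0.8 kb arms. One pair of opposed incisions would give 3.2 kb products, or 4.8 and 1.6 kb products, depending on arm arrangement and cleavage axis. Your inference holds if the nuclease stops there.

It need not stop. Those products each retain a nick where the junction was, and T7 endonuclease I can cut opposite nicks. That second reaction turns 3.2 into 2.4 plus 0.8, 4.8 into two 2.4s, and 1.6 into two 0.8s. Ten minutes at 30 °C sounds gentle, but three units may be a substantial excess over the DNA recovered from a gel band. A single endpoint cannot show whether the larger products never formed or were consumed.

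Branch migration might seem to rescue the argument by predicting scattered cuts. However, the site is an inverted repeat, so two copies can join in opposite orientations, with heterologous flanks confining the junction near the centre. Discrete arms are then quite plausible.

Nor would the pattern establish a junction. Ordinary telomere resolution gives hairpin-ended fragments of the same two sizes, which native agarose would not distinguish from released arms. Simple carryover is unlikely if their appearance depends on nuclease, and deproteinization makes a protein-bound shift unlikely, but another distorted or branched structure at the site could be cut in the same place.

The entry should read: "The slow species is cleaved by T7 endonuclease I at or near the telomere site. The pattern is compatible with a Holliday junction but not diagnostic, because secondary cleavage of nicked resolution products could yield the same 2.4 and 0.8 kb fragments." I am confident this digest would not exclude a junction, although secondary cleavage itself would remain unproven.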